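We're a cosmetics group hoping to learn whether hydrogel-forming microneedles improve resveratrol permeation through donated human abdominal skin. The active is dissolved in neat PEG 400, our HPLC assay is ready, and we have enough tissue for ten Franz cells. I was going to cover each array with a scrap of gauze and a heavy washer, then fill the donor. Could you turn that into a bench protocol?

The part to change is the gauze and washer. These needles become permeable by drawing water from the tissue, and neat PEG 400 gives them practically none. Anything that merely rests on top may allow them to back out first, wasting scarce skin on cells with no delivery. Hold them with an inflexible open grid caught in the cell's own clamp.

Have steel grids cut to 28 mm diameter and 0.5 mm thickness, with central openings totalling about 60 mm². Either round holes or a cross will do. You also need 0.5 mm steel spacer rings, which encircle the arrays and provide swelling room. Experience with these sizes is slight and comes from one hydrogel on piglet skin, so use an offcut to check insertion depth and fit with your own backing.

Prepare a receiver fluid that maintains sink conditions, choosing the co-solvent level, perhaps 5–30%, from measured resveratrol solubility. Dermatome the skin to around 350 µm and attach it to the underside of a ring. Lay it on dental wax and hold the array down with a flat syringe plunger for 30 seconds.

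Transfer the skin to the receiver, put the grid across the ring and array, and seat the donor chamber above it. Clamp the entire stack while the donor is still dry. Now cover the grid with about 1 mL of solution and seal the top, shielding the cells from light.

Reserve several cells for solution without needles, which shows what crosses the exposed skin unaided. Start sampling no later than 15 minutes, because transport can begin almost immediately.

At the end, each array should be swollen and anchored, and methylene blue should mark every puncture. If a blank cell has hard needles and only dents in the skin, record a mounting failure and draw no conclusion about resveratrol from it.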